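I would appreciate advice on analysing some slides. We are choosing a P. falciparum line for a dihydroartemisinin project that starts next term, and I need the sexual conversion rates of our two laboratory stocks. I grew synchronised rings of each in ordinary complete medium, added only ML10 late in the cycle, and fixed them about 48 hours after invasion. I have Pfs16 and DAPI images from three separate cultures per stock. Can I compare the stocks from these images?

Yes, those images will do. The case that calls for more work is one in which rings have been pulsed with dihydroartemisinin and stained in the same cycle. Pfs16 positivity can then climb without a matching gain in gametocytes, so it needs backing from cell shape on day 4 or a separate reporter. Your rings never received that drug. ML10 simply held the schizonts in place so that new rings would not dilute the count.

Start by hiding the stock names on the image files. Set a Pfs16 threshold against background staining and keep it fixed throughout. Use DAPI to find the parasites, counting each arrested schizont once, however many nuclei it has. Score single-nucleus, Pfs16-positive cells as early gametocytes, divide by the total number of parasites, and multiply by 100.

If positives are scarce, examine more fields, because their number largely sets your precision. Calculate one rate per culture and compare the stocks using cultures as the replicates. Report the values as baseline conversion in your medium.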